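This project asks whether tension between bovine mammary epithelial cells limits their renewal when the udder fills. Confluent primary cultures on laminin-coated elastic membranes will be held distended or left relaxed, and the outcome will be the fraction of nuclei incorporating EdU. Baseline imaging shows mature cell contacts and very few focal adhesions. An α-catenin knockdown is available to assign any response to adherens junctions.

The laminin coating matters because distension will load matrix attachments along with cell contacts. Even where resting adhesions are scarce, this can activate focal adhesion kinase (FAK) and stimulate enough proliferation to conceal junctional inhibition. The primary comparison will therefore be made under FAK blockade.

Distended and relaxed membranes will be paired within four arms: vehicle, PF-573228, drug plus control knockdown, and drug plus α-catenin knockdown. Dosing, titrated from 10 µM, will begin two hours before loading and continue until fixation in both partners. Strain will be 20% for eight hours, with 10 µM EdU during the last two. Basal phospho-FAK Tyr925 staining will test whether distension activates FAK and the drug prevents it.

We will compare log R between arms across at least four independent preparations, where R is the distended labeled fraction divided by the relaxed fraction. Concealed inhibition predicts R near one in vehicle, below one with drug, and back near one only when α-catenin is also depleted.

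Findings differ among laboratories and may not transfer to mammary cells, so tests will be two-sided and a second form of FAK blockade will check any effect.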